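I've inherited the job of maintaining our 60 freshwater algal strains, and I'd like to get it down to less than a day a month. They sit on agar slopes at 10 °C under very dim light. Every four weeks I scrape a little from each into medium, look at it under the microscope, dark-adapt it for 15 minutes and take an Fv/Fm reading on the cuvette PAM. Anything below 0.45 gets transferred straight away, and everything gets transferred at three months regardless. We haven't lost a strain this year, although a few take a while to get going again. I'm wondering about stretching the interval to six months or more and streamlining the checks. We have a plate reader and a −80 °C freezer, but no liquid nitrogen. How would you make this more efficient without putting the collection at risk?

Six months is realistic for many strains, but I'd extend in stages and drop the routine scraping, which costs time and risks contamination.

1. Inspect slopes unopened each month, transferring any that are bleaching, drying or contaminated. Reserve the PAM for doubtful ones and microscopy for transfers.
2. Don't rely on your 0.45 cutoff, as stored cells can keep their Fv/Fm after electron transport has stopped. When using the PAM, add a rapid light curve and transfer if transport is well below that of a fresh culture.
3. Keep slow starters at three months. Trial the rest at six, retaining a three-month duplicate until they have regrown well twice.
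4. Use generously filled screw-cap tubes, establish growth under normal light before chilling, and always keep the previous slope.
5. Stagger transfers, aiming for 10 to 15 monthly.

Your plate reader can track regrowth but generally cannot measure Fv/Fm. Freezing at −80 °C in 5% DMSO is only a supplementary backup, as survival varies and declines, so duplicate irreplaceable strains elsewhere.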